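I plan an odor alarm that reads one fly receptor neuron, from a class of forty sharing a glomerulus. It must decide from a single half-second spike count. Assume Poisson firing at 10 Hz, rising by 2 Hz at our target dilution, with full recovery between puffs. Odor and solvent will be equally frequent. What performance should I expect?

Adaptation is the obvious concern, but full recovery between puffs removes it. More interesting is that you are reading one of many cells carrying the same faint message. Combining such cells averages down their independent noise, which is probably why imaging a glomerulus can reveal responses that electrodes miss. That would mislead you if you took one cell's failure as the population's.

Your alarm, however, only ever gets one cell and one trial. The forty terminals together may well respond detectably, but that cannot improve its decision.

Use the ordinary single-neuron calculation. The standard deviation is √(10/0.5), about 4.5 Hz, so d′ is about 0.45. Expect roughly 60% correct decisions, against 50% by guessing. Measure this with interleaved odor and solvent puffs, and report it as the alarm's performance. No terminal imaging is needed.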